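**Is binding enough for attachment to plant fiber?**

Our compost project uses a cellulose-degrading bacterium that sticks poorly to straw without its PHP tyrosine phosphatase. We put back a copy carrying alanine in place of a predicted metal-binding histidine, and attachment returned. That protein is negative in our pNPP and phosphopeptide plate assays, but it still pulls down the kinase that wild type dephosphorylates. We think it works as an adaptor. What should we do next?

**Accepted answer**

Results like yours can arise in two ways. Attachment may need only the protein, or your mutant may still catalyze the reaction that matters. Plate assays present small artificial substrates, whereas a whole kinase offers extra contacts that might help a weakened active site. Slow turnover might also suffice. A histidine mutant can thus read blank on plates yet reach roughly the wild-type endpoint on its kinase. Your pull-down fits either explanation.

Support for this behavior is slim and comes from purified proteins, so find out whether yours does it.

First, add more active-site mutants, above all an alanine replacement of the conserved motif III arginine. Express the kinase's catalytic domain in E. coli and confirm that it purifies already phosphorylated.

Next, establish conditions with wild type. Begin with 5 µg of phosphatase and 5 µg of kinase in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Adjust metal and pH as necessary, since neutral buffer may give very little activity.

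Then run every mutant beside wild-type, EDTA-treated, and enzyme-free samples. Immunoblot, divide phosphotyrosine by total kinase in each lane, and normalize to the enzyme-free lane. Only a value that remains close to one after prolonged incubation counts as inactive. Even the arginine mutant must meet that standard. Comparing speeds requires earlier samples and less enzyme.

Finally, repeat the straw assay with the deletion carrying either wild type or a mutant that passed. Verify folding and protein levels, and measure kinase phosphorylation in those cells.

Restored attachment with a hyperphosphorylated kinase would make your adaptor model worth pursuing. Continued poor attachment would mean that catalysis is probably needed.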